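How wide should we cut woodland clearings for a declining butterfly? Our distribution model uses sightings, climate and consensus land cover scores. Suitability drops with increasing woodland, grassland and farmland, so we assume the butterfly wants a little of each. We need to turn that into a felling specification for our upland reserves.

Hold off on felling. Those scores blend cover with agreement among source maps, so your butterfly may simply live where the maps conflict. Take each pixel's highest score across all land classes, including unmodelled ones but excluding open water. Map it next to suitability, and compare sightings with background points. If the best sites have comparatively low maxima, the model cannot distinguish patchy habitat from mapping errors or vegetation that fits no class. Survey those sites or inspect independent, finer imagery before deciding that clearings would help at all.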